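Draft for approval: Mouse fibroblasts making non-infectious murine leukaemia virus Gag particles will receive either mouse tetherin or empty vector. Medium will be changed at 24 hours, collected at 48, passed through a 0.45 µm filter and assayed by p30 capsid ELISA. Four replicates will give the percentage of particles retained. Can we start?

Comments: The assay sees a protein in any physical state, while the claim concerns just one state. Pooled signals exaggerate whichever contributor gets the credit. In gel shift assays, for instance, extra free DNA is credited to release from a binding protein, though some may simply have escaped precipitation.

Your filter passes both particles and soluble p30. If tetherin holds back only particles, you will underestimate retention. With HIV-1 p24, a 5–8-fold effect in medium can be roughly 20–40-fold in pellets, probably because free antigen dominates the restricted sample. Findings vary between laboratories, and for p30 this is only a suspicion. Regard the filtrate ratio as a probable minimum, and test it first.

1. Reserve some of each filtrate.
2. Ultracentrifuge equal volumes through 20% sucrose.
3. Assay input, pellet and remaining liquid, checking that the amounts balance.
4. Divide pellet by input for each condition.
5. If those fractions differ, report the pellet ratio, adjusted for cellular Gag.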